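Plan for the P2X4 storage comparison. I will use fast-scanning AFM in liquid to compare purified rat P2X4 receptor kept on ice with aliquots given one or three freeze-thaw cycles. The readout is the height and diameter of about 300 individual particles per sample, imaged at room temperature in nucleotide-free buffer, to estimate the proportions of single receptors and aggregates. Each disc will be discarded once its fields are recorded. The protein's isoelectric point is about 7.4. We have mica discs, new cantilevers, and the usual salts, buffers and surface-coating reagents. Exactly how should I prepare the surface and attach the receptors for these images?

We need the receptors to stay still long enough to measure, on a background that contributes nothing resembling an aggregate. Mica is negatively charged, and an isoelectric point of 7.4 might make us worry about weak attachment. Each pass of the tip nudges a particle sideways, and a nearly neutral receptor has mainly local charged patches with which to hold on. If it slides, its diameter is smeared, and if it leaves, we never count it. Aggregates make more contacts, so they could stay behind and look more common than they are. We can strengthen the grip by making the receptor negative at pH 8.0 and giving it a positive surface.

Charge alone cannot tell us whether bare mica would have been enough. That comes from limited experimental evidence on P2X4, which often wanders on uncoated mica and sits stably on poly-D-lysine. Scanning one field twice would expose any movement. Since we only want sizes in nucleotide-free buffer, holding it tightly suits us.

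We'll coat freshly cleaved mica with 1 mg/mL poly-D-lysine for 30 minutes at room temperature and rinse well. Adsorb the receptor sparsely in pH 8.0 buffer with its usual detergent, rinse gently and image wet, treating all samples identically. Because the coating might add lumps, we'll include one protein-free disc.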